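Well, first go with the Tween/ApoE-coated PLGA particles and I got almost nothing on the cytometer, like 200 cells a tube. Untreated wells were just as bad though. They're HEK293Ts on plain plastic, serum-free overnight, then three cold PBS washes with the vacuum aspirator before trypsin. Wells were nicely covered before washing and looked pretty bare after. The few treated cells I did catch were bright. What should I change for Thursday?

You're almost certainly washing the cells off. HEK293Ts grip plain plastic weakly, and overnight starvation, cold PBS and vacuum aspiration all make that worse. The equally bare untreated wells point to handling rather than your particles.

For Thursday, I'd change these things:

- Coat the wells with 0.1 mg/mL poly-D-lysine for 30 to 60 minutes, rinse with sterile water, and seed for 70 to 80% confluence.
- Keep serum on overnight. If you need serum-free conditions to protect the ApoE coating, switch only for the particle incubation.
- Wash once with warm PBS, pipetting down the wall and removing it by hand.
- Trypsinise briefly, quench with complete medium, and do two cold washes in tubes at 300 g for five minutes. Use PBS with 2% FBS and leave about 50 µL over the pellet.

Try a spare well beforehand, checking it after washing and counting the final suspension. A 24-well plate should give at least 100,000 cells per well. If they still lift, skip the plate wash and collect everything into tubes. If the count is good but events stay low, check the scatter threshold and look for a clog.

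The bright cells are encouraging, but could reflect surface binding. Include a 4°C incubation to estimate that, along with Tween-only particles and a viability dye, and aim for 10,000 live singlets.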